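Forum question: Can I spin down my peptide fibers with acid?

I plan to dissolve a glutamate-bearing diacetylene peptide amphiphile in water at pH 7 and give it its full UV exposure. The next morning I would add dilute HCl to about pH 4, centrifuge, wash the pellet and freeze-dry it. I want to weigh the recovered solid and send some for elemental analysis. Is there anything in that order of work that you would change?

Best answer: A quick verdict that acid will cost you polymer would get the timing wrong. The concern comes from acidifying before irradiation. There is a glutamate-bearing diacetylene amphiphile that polymerizes strongly in water at pH 7 and clearly less well at pH 5, and its PEG composites come out about half as stiff when cured at the lower pH. That is why people making such gels should start with neutral components, even though acid looks like an easy way to encourage gelation.

Your sample, however, stays at pH 7 for the whole exposure. The lamp has been off for a night before any HCl goes in, so there is no ongoing UV reaction for the acid to weaken. Its only job is to protonate the glutamates, which reduces the repulsion between fibers and helps them sediment.

Add the acid gradually with mixing, centrifuge, wash away the soluble salt, and dry to constant mass. Keep the order you proposed and collect the fibers at pH 4.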